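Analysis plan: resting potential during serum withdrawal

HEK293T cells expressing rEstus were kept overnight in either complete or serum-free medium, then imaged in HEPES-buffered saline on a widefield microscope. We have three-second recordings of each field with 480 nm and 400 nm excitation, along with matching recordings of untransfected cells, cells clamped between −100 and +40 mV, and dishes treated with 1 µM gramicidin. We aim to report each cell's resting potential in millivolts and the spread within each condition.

Both channels will be measured only on plasma membrane pixels located at 480 nm. An interior that looks empty at that wavelength can contain sensor that is bright at 400 nm, probably in acidic compartments. This pool ignores surface voltage and lowers a whole-cell ratio, which reads as depolarization. Near rest, a tenth more F400 means an error of roughly 10 mV.

Subtracting untransfected cells cannot remove this signal because they contain no sensor. Whole-cell calibration would absorb only its average, leaving the variation to inflate our reported spread.

1. We will drop the first second of illumination while photoswitching settles.
2. On each 480 nm image, we will trace a peripheral band as wide as the visible rim.
3. We will overlay it on the 400 nm image and delete stretches that touch internal spots or show poor membrane localization.
4. From identical pixels, we will calculate R = (mean F480 − background480)/(mean F400 − background400). The 400 nm background needs particular care because the signal is weak and overlaps autofluorescence.
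5. Clamped cells, with the same selection rule, optics and buffered pH, will be fitted with R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)]. Their individual curves should nearly coincide.
6. We will convert ratios with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], flagging values near either plateau as unreliable.
7. We will confirm that gramicidin-treated cells cluster near 0 mV and inspect strongly positive outliers for internal 400 nm signal.

Because support for this choice of region is qualitative, we will also vary the band width in both conditions. If including more interior lowers R, we will narrow the bands and repeat the calibration before reporting means and standard deviations.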